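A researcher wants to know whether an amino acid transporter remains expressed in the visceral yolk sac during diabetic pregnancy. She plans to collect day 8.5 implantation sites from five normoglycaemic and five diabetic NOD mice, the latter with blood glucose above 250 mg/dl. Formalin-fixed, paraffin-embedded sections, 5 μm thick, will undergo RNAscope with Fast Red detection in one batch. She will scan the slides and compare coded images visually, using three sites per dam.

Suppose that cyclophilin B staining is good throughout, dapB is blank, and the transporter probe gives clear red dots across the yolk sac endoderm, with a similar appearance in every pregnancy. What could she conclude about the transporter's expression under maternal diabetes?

Let's start with what the method needs from the tissue. Chromogenic RNAscope was built for fixed, paraffin-embedded specimens, and it relies on accessible RNA and on colour forming only where probe has bound. Fast Red is developed by alkaline phosphatase, and implantation sites have their own phosphatase activity, notably in the decidua. Yolk sac endoderm is also full of absorptive vacuoles that might hold reagents. Could either give us false dots? If so, we'd see them with dapB too, since it goes through the same chemistry. It is blank, and good cyclophilin B staining tells us that the RNA survived and is accessible in both groups.

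Now we can ask whether similar appearance might hide a difference in amount. Each dot represents roughly one transcript, but dots merge when crowded, and our eyes judge density poorly. We could plausibly miss a change of a few tens of percent, or perhaps twofold with dense staining. But her question is whether the transporter remains expressed. To mislead us there, a silent gene would have to produce clear, probe-dependent dots across the endoderm in all five diabetic dams. Imprecise visual scoring cannot do that, and a near-complete shutdown would leave conspicuously sparse dots.

So we can conclude that the transporter's mRNA remains expressed in visceral yolk sac endoderm at day 8.5 in these diabetic NOD pregnancies, with no obvious change in distribution or staining compared with normoglycaemic controls. That answers her question at the transcript level. She would need dot counts or another quantitative assay only to make a claim about equal abundance, and separate measurements to say anything about protein or amino acid transport.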